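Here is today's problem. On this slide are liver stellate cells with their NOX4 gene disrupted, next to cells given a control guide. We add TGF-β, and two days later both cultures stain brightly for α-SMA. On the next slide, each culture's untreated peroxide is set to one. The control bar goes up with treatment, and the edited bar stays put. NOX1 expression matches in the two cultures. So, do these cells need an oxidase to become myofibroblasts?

If you answered no, you mistook a flat bar for a low one. Those edited cells may be making extra peroxide all the time. NOX1 can do that with its expression unaltered, while p22phox, the partner it shares with NOX4, rises. So redraw all four bars in real units, peroxide divided by protein and time. Measure the partner subunits. Then knock NOX1 down transiently in the edited cells and ask whether peroxide and staining fade together. Not every lab sees this, so test it in whichever cells you use.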